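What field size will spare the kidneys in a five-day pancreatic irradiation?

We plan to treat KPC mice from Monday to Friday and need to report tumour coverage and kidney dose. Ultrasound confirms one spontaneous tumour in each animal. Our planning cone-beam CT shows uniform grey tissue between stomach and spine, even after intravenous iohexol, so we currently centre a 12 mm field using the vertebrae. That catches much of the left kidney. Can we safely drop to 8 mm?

Best answer: KPC tumours that show no early enhancement on CT can still accumulate contrast over a day. Iohexol clears within minutes, but Fenestra LC, although sold for liver imaging, gradually builds up in them despite their dense stroma. You need that outline before choosing a field, because vertebrae cannot tell you where the tumour ends.

1. On Sunday, about 24 hours before planning, inject Fenestra LC intravenously at the supplier's dose. A scan after only an hour would mainly show vessels.
2. On Monday, scan at around 60 kV and 0.8 mA with 1440 projections. Record roughly 6 cGy per scan in your dose totals.
3. Take liver and spleen as bright references and kidney as the low reference. Look for a patchy mass ranging from kidney to liver brightness, and separate it from liver and spleen by shape and position.
4. Contour the whole mass, including dim regions, and check its location against ultrasound. Thresholding could omit tumour and make your reported coverage look falsely good.
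5. Choose the field to cover that contour plus your motion and setup margin, then calculate kidney dose. This tells you whether 8 mm suits that mouse.
6. Inspect the remaining contrast at each session before considering more. One injection can last at least six days, by which time the border is brightest.
7. Verify targeting in separate mice by giving 4 Gy and collecting tumour, kidney and duodenum an hour later for γH2A.X staining. Tumour should be positive and spared kidney negative. Adjacent duodenum is often hit.

Support for this uptake is limited and qualitative, with no established Hounsfield cutoff. Confirm it beforehand in a few mice with known tumours, and scan an excised tumour alongside liver, spleen and kidney. Enhancement may not distinguish cancer from neighbouring diseased pancreas.

A cheaper option is 250 µl of intraperitoneal iohexol about eight minutes before scanning. It outlines a mass already identified by ultrasound, but fades in 30 to 60 minutes and must be repeated daily.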